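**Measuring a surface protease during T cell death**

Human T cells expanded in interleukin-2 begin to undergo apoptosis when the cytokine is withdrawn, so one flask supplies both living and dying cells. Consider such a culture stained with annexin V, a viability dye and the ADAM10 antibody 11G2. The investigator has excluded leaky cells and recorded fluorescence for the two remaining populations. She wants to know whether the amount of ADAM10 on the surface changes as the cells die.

This stain alone cannot tell her. Apoptosis can almost abolish 11G2 binding even while ADAM10-dependent shedding climbs. The probable, though unproven, explanation is that exposed phosphatidylserine holds the epitope too near the membrane.

Abundance must therefore be measured without that epitope. Sort intact cells by annexin V binding, label equal numbers with membrane-impermeant biotin on ice, quench and lyse. Recover the labeled proteins with streptavidin and detect mature ADAM10 by denaturing immunoblot. A band that persists as 11G2 staining fades supports masking, whereas parallel declines support real surface loss.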